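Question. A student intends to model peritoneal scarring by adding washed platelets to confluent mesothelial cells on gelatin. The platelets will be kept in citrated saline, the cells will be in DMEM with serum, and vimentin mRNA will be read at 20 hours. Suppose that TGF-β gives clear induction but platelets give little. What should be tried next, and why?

Model answer. The two stimuli differ in that one is ready-made, while the other must be triggered in the right place. A stimulus of the second kind may be wasted if the intervening liquid triggers it first.

Moving from citrate to DMEM exposes platelets to about 1.8 mM calcium. This can weaken their induction of EMT genes in carcinoma cells, probably by allowing early activation. The same may happen here, falsely suggesting that mesothelium ignores platelets.

The student should titrate EGTA before adding more platelets or thrombin. It goes in immediately before the platelets, at several doses from 0 to 3.5 mM, closely spaced around 2 mM. That near-equimolar amount can enhance vimentin induction in carcinoma cultures, but more than 3 mM can virtually remove it. If calcium is responsible, an intermediate dose should increase the platelet response while sparing baseline expression, attachment and TGF-β induction.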